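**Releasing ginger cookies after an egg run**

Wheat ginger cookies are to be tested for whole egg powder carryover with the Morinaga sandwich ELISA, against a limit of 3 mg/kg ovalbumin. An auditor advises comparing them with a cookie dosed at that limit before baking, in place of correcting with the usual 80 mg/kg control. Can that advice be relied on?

Yes. It removes the concentration mismatch that makes corrected trace results about half the true content. The kit recovers roughly four fifths at your control's level and little over a third near your limit, whereas a matching 3 mg/kg cookie shares the recovery of a borderline sample.

Dose ginger dough with diluted egg powder premix to give 3 mg of ovalbumin per kilogram of finished cookies. Bake normally, and extract this reference beside the samples and a blank. Release a lot only when it reads below the reference by more than the measurement uncertainty.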